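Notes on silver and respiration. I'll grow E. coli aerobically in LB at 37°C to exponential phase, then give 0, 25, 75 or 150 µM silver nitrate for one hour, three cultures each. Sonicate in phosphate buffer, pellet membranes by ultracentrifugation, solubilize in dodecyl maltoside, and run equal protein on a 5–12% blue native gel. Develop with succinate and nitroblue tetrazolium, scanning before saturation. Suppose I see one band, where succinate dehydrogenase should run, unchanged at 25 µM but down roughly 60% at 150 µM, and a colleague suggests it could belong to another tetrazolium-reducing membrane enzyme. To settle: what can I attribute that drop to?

If I imagine this attribution proving wrong despite tidy controls, the first place I look is band identity, which equal loading cannot establish. A rival enzyme would have to reduce tetrazolium with only succinate supplied, migrate with succinate dehydrogenase, and provide at least 60% of the signal to explain the drop alone. NADH, lactate and formate dehydrogenases lack their substrates after membrane isolation and electrophoresis. Fumarate reductase can oxidise succinate, but it is strongly repressed in aerated, exponentially growing cells. None is a credible source of most of this band.

Could the damage instead happen after harvest? LB contains plenty of chloride, so some silver chloride might pellet with the cells and meet the enzyme during sonication. However, it is poorly soluble, and the lysate offers a large pool of competing binding sites. I would expect this to be secondary to an hour of exposure in culture, and I would wash the cells before breaking them.

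The remaining way to go wrong is to read a mechanism into the stain. Damaged iron-sulfur clusters, disassembly and lower enzyme abundance in growth-arrested cells could each weaken the band substantially. All of these still mean less succinate dehydrogenase activity in the assembled complex, so they limit my explanation without changing the identification.

I would attribute the drop to succinate dehydrogenase: exposure to 150 µM silver nitrate leaves roughly 60% less in-gel activity per unit of solubilized membrane protein, while 25 µM has no detectable effect in LB. A strip developed without succinate, or with malonate, should lose the band and would answer my colleague cheaply. I would need abundance measurements and further tests only to claim that silver directly inactivates the enzyme.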